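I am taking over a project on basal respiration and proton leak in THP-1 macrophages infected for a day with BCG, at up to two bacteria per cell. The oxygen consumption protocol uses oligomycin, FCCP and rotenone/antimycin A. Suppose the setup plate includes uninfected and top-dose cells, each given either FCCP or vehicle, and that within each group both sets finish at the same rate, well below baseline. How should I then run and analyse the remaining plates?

The thing to consider is whether the last reading is a fair background. It fails in human macrophages heavily infected with live Mycobacterium tuberculosis, where earlier FCCP raises oxygen consumption after rotenone/antimycin A. Subtracting it there drags basal respiration and leak down, even past zero, and the background has to come from matched wells spared FCCP.

My supposed setup plate answers that question for this project. Even at my heaviest dose, FCCP and vehicle wells end together and beneath their baseline, and the uninfected cells do likewise. FCCP is therefore not inflating the background, and duplicating every condition without it would use extra plates to obtain the same number.

Each well can supply its own final rate. I will subtract that from baseline for basal respiration and from the post-oligomycin rate for proton leak. This also accounts for any difference in background between doses.

Given that setup result, I will run the ordinary three injections and use the standard calculation.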